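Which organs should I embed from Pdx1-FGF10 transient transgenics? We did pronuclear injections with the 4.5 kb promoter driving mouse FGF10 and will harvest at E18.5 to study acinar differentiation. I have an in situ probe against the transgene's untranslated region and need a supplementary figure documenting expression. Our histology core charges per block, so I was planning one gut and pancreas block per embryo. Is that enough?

Embed every lung lobe from every founder as well, and record which lobe is which. This construct severely malforms the lung in around half of founders, sometimes in just one lobe, so a representative piece can mislead you. Mapped positions in a shared block will keep costs down.

A gut-only figure assumes that the promoter keeps its textbook pattern whatever it drives. However, lung buds express PDX1 weakly and briefly, and FGF10 appears to sustain and expand cells that would otherwise turn it off. That account is inferred from staining. You can check it by co-staining for FGF10 and PDX1, since normal E18.5 lung lacks detectable PDX1.

At harvest, note oversized lobes and widely spaced branch tips, and freeze a portion of each lobe for transgene-specific RT-PCR. Run your probe at several depths, because a small secreting cluster can distort a large region. Use nontransgenic littermates as negatives, as a normal-looking transgenic lobe may have been exposed earlier. Finally, report how many independent founders are affected. Repeated lung involvement argues against an insertion-site accident.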